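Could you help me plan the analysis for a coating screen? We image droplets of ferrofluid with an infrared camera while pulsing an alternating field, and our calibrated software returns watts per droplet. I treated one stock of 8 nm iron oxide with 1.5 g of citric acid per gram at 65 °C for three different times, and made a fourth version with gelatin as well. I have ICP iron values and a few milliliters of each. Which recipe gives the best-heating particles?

Dividing droplet power by ICP iron could rank the recipes by how much oxide survived, and so misjudge the particles. Warm citric acid produces soluble iron and ultrasmall fragments that ICP detects but that release negligible heat. Expect roughly half the iron to end up that way, and possibly far more with gelatin. The share depends on preparation, so measure all four.

1. Freeze a sealed, known volume of each final fluid at 250 K and sweep a magnetometer to about 5 T.
2. Remove the holder and water signal. Extend the straight high-field portion back to zero field to obtain m₀, which excludes paramagnetic iron.
3. Calculate oxide concentration as c = m₀/(σ × aliquot volume). Check the treated cores by electron microscopy, and take σ near 50 A·m²/kg for 7–8 nm. A bulk value would exaggerate performance.
4. Rank the recipes by droplet power/(c × droplet volume), in W/g, carrying through the uncertainty in σ.
5. Use ICP to find the magnetic fraction, F = 0.70c/(iron concentration). Your untreated stock should give about one. If it does not, recheck σ and the calibrations.

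List F, σ, frequency and field amplitude beside each result.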